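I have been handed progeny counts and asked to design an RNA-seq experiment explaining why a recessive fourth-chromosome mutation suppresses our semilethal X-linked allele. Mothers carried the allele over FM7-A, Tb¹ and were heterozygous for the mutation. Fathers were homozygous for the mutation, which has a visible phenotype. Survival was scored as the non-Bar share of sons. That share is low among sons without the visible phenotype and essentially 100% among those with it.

The sequencing only makes sense if the suppression is real, so I will start with the denominator. FM7-A comes in two pieces. Bar marks Ts(1), while the X tip and rDNA travel on an unmarked fourth, Ts(4). Mothers that produced Bar sons were Ts(1)/allele; Ts(4)/mutation.

A son homozygous for the mutation did not get Ts(4). If he got Ts(1), he had no X tip and died. The surviving homozygotes would therefore all be non-Bar even if the mutation did nothing. Comparing non-Bar sons alone is also imperfect, because the unmarked ones carry an extra tip and extra rDNA.

I will put the sequencing on hold and rebalance over FM7c. Next I will make the fourth-chromosome mutation homozygous to remove Ts(4), and outcross to a clean strain to rebuild heterozygous mothers. When I repeat the cross, about half the Bar sons should show the mutation, provided it is fully viable. I will design the expression experiment only if the non-Bar share is still higher among homozygotes.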